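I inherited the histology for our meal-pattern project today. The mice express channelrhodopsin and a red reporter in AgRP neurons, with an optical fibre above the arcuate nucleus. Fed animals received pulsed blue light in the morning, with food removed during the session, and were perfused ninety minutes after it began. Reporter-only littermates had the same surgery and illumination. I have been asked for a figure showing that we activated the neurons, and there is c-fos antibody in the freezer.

Before I thaw anything, I should ask whether this stimulus ought to induce c-fos. The case that would worry me is a Gs-DREADD in these same neurons. That receptor can raise phosphorylated CREB and promote prolonged eating without detectably changing c-fos. For such an experiment, I would base both validation and sample size on pCREB.

Our mice, however, carry channelrhodopsin. It is a light-gated cation channel, so it depolarizes the cells directly and makes them fire. Sustained firing is just what c-fos reports well, and nothing in my figure depends on Gs signalling inducing it. The antibody we have will do.

I will stain matched arcuate levels from both groups in one run and have someone code the slides. For every animal, I will divide the number of red cells containing c-fos by the total number of red cells. Then I will plot one point per mouse and give the group difference with its confidence interval. I will also record fibre positions, since poor light delivery could explain a weak response.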